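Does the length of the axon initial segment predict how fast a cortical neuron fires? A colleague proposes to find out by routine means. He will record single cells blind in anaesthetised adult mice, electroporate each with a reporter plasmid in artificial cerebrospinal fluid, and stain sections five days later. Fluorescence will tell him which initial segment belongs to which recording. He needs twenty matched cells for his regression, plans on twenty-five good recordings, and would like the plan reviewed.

A good recording shows that the pipette has found a neuron, but says nothing about whether its contents support transfection. In blind plasmid electroporation of mouse cortex, artificial cerebrospinal fluid and saline give recordings without labelled cells. He would have twenty-five firing rates and no means of picking out the corresponding initial segments, so the regression could not be run. Collecting more recordings with that fill would not rescue it.

The essential revision is to use potassium gluconate internal solution, which does label neurons. Its composition is 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, with pH 7.3 and an osmolarity of 290 mOsm. He should add 0.1–0.2 µg/µl plasmid and 250 µg/ml Alexa-594 before filtering at 0.2 µm.

His numbers also need raising. With tuned settings, limited experience suggests that about half of confirmed neurons become labelled. I recommend that he switch to the complete internal solution and budget for at least forty confirmed neurons, mapped about 200 µm apart.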